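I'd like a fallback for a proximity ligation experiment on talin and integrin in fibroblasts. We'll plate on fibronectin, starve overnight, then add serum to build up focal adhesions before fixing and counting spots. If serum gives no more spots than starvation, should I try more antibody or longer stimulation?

Consider first where the new pairs will go: into tight patches. Closely packed units tend to be scored once, which depresses counts. A clump of bacteria from a toughened biofilm is likewise expected to grow into only one colony.

Your adhesions might therefore gain pairs without gaining spots, making successful stimulation look like failure. That's only a suspicion for talin. With clustering STIM1 and Orai1, spots can swell while counts stay level, possibly by merging, although findings vary between labs.

Check this before altering reagents. Amplify starved and stimulated controls side by side, confirm adhesion growth with a separate stain, and measure spot area and integrated intensity as well as number. Keep one threshold and don't split large spots. Choose the measure that best separates repeated controls, and fix it for subsequent experiments.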